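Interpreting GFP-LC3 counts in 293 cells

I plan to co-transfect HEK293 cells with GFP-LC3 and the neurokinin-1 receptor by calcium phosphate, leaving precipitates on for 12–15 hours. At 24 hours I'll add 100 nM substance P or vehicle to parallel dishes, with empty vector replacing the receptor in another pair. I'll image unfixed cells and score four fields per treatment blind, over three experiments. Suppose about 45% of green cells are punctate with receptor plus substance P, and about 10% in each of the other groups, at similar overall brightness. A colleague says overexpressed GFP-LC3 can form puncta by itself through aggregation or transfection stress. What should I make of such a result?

Let's put the proposed background beside the signal. Overexpressed GFP-LC3 can aggregate, and calcium phosphate precipitates can themselves provoke autophagy. But every dish gets the same reporter and the same 12 to 15 hours of precipitate, followed by roughly 9 to 12 hours of recovery. Whatever those contribute is already included in our 10% baseline. Receptor without ligand and ligand without receptor both stay there, so we have 35 percentage points that require the two together.

Could stimulation push more cells into aggregation by raising reporter expression? We would need about a third of all green cells to cross an aggregation threshold. Transient expression varies widely between cells, so that would probably take a severalfold rise, which we should see as greater brightness. We see similar brightness, making that explanation unlikely. Sampling is also a small concern: if we score roughly 100 cells per group in each experiment, counting error is about three to five points, against a gap of 35.

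Next we can compare formation with removal. Autophagosomes form in roughly ten minutes and are typically cleared over tens of minutes, with GFP fading as they acidify. The number we see depends on both rates, so making them several times faster or clearing them several times more slowly could give similar pictures. That limits what we can say about flux, although either would be a real response to the receptor.

We should therefore read this as substance P acting through the neurokinin-1 receptor to increase punctate cells about 4.5-fold, most likely through autophagosome accumulation. Your colleague's mechanisms may explain some of the baseline, but they do not explain the increase. To claim increased autophagic flux as well, we would compare LC3-II with and without bafilomycin A1. The non-lipidatable G120A reporter would offer direct confirmation that the puncta require lipidation.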